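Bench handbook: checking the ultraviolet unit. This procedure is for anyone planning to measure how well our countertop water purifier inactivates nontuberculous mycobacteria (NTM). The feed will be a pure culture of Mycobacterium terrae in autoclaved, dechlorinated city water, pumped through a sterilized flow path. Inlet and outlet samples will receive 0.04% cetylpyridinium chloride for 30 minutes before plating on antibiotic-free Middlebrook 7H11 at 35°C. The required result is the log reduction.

The feed contains one known organism in sterile water, so the colonies are M. terrae. Identity becomes a concern with environmental samples. In one chloraminated city supply, for instance, under a tenth of isolates from unflushed water at the highest-count cold taps are confirmed as NTM. This rig holds neither other microbes nor unfamiliar mycobacteria, so ordinary counting is right, with no staining or identification.

1. Mix the feed thoroughly, because a clump of cells forms only one colony.
2. Collect inlet and outlet samples once flow is steady, so that the outlet represents the working dose.
3. Process both alike, to keep handling losses as similar as possible.
4. Plate tenfold dilutions in duplicate, since the two concentrations could lie far apart.
5. Incubate both sets equally, allowing time for slow colonies to appear.
6. Count every colony on countable plates, and divide by the volume of original sample plated to obtain concentrations.
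7. Report log10(inlet concentration ÷ outlet concentration) directly from those counts.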